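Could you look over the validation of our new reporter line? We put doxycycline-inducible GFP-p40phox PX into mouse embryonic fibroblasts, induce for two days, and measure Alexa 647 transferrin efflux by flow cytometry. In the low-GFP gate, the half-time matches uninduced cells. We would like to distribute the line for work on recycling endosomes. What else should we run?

Your priority is microscopy, because a cytometer cannot tell which compartment transferrin left. Expressed PX competes for PI3P and can behave like a Vps34 inhibitor: Rab11a scatters and the pericentriolar compartment disappears, yet efflux keeps its usual pace. A low-GFP gate offers no assurance against this.

First, plate induced cells alongside parental, GFP-only and non-binding R57Q controls, covering the brightness range of your gate. Give them transferrin for 45 minutes, then fix and label Rab11a and γ-tubulin. Image the full cell depth, since about a fifth of normal cells keep the cluster under the nucleus.

Next, calculate each cell's juxtanuclear, subnuclear and peripheral shares of background-corrected Rab11a, and the three-dimensional Manders overlap of transferrin with Rab11a. Expect roughly half the Rab11a to be juxtanuclear in controls. For a dispersed reference, treat parental cells with 3 µM VPS34-IN1 for an hour and confirm that EEA1 leaves endosomes.

Finally, plot the measurements against GFP, and recommend only induction conditions that match the controls. Brief or very weak induction might pass, but that remains untested.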